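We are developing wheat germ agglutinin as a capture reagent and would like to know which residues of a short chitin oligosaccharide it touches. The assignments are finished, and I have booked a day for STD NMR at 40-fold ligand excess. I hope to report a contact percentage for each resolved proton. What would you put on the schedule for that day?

The standard treatment calls the largest STD 100% and takes small values as little contact, which assumes that every proton remains measurable. A protein can broaden a residue into the noise, and the survivors will still yield a persuasive map. Human galectin-4 does this to the internal galactose of linker-bearing lacto-N-neotetraose, even at 50-fold excess. That doesn't tell us whether your wheat lectin will, so schedule a check.

Begin with two 1D proton spectra, one of the oligosaccharide alone and one with lectin at your 40-fold ratio. Match the buffer, temperature and field. Switch off the relaxation filter, because it suppresses broad signals. Overlay the pair and look for individual peaks that widen markedly or disappear only with lectin.

If you find any, distrust all the percentages. One practical replacement is a drawing that shows those protons as probably involved in binding, with a different symbol for clear STD. Peaks already broad without lectin stay undetermined. If there is no marked selective broadening, run your STD analysis and report the percentages.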